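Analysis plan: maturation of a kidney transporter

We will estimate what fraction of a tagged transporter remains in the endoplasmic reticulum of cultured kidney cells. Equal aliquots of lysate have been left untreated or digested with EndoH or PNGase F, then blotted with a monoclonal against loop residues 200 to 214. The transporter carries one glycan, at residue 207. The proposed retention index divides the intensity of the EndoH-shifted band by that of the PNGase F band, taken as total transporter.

These bands arise from two different reactions. EndoH cuts within immature glycans and leaves one sugar on an intact asparagine. PNGase F removes immature and mature glycans alike, converting that asparagine to aspartate. Since residue 207 is within the epitope, the proposed denominator measures a chemically changed target. It could fade or vanish, inflating apparent retention, even if the antibody requires neither the glycan nor that residue. How often antibodies fail this way is unknown, so ours will be checked.

1. We will probe duplicate blots for the tag, which is distant from the glycan, and assess recovery by total-protein staining.
2. A weak monoclonal signal with preserved tag signal and staining will be classified as impaired recognition.
3. We will calculate retention from the tag blot, within the EndoH lane, as shifted intensity divided by the sum of shifted and resistant intensities, using unsaturated exposures.
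4. The PNGase F lane on the tag blot will locate the backbone.

Monoclonal intensities after PNGase F will enter no calculation unless they track the tag.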